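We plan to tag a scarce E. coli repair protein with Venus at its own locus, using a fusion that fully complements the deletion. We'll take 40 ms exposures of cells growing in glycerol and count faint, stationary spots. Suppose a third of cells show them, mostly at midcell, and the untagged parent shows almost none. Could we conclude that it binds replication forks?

**Best answer:** Most people would ask whether the tag cripples the protein, but your complementation covers that.

Look instead at how much your control removes. When a comparison leaves out an entire construct, whatever its supporting parts do gets credited to the interesting part. In fly larvae, the driver used to switch on a muscle transgene can itself shrink responses to nerve transmitter, so comparison with wild type wrongly blames the transgene.

Your supporting part is Venus. The parent lacks it, so you risk overestimating binding, or inventing it.

So no, not yet. Unfused Venus from a low-copy gene's promoter can give apparently immobile foci in about 30% of cells, even when untagged cells give under 1%. These can sit at midcell and the quarters, just like forks. Nobody knows why, and labs' results are mixed, so check on your microscope.

Delete the repair protein's coding sequence from the fusion, keeping its transcription and translation signals, and compare brightness and growth. Image washed, non-growing stationary-phase cells too. Claim replication-associated binding only if the growing fusion strain exceeds both controls across independent experiments. Calibrate with tagged DnaX, at about three copies per fork, and single-copy HolA. If there is no excess, report binding as undetected at that calibrated limit.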